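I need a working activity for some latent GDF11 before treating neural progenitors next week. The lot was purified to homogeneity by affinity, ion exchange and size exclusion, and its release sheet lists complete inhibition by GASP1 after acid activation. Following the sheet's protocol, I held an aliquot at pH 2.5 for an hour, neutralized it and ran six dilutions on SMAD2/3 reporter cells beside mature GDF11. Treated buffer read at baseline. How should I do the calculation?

You can interpolate from your mature GDF11 curve in the ordinary way.

Direct readings become misleading when a preparation still carries proteins from conditioned medium. Acid can then bring out unrelated reporter activity, possibly from latent TGFβ, and separating it from the ligand takes a selective antagonist, a mock purification and a check by protease activation. Your lot, however, is highly purified, and its acid-induced activity is already known to be fully blocked by GASP1, which is selective for GDF8 and GDF11. You have no resistant component to subtract.

Fit a sigmoidal curve to the standards and discard sample dilutions near its floor or plateau. For each remaining well, calculate stock activity as the interpolated concentration times the total dilution factor, including the volumes of acid and base. Check that the dilutions agree, then report their mean and spread.

Record the answer as mature GDF11 equivalents. It does not give the mass of free protein, because active ligand can stay attached to its prodomain. Activate the aliquots for your progenitors the same way, and dose from that value.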